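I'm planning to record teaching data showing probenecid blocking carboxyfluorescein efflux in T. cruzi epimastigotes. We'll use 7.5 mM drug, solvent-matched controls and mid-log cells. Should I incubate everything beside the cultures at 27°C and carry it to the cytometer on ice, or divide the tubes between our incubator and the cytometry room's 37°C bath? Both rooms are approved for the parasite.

People usually ask about solvent effects at that dose, but your matched controls cover those. What catches my eye is that one option lets the cells' living conditions decide the measuring conditions. An inhibitor becomes visible only as uninhibited cells move away from their starting state, and a comfortable environment may not move them far enough in time.

For you, that movement is loss of fluorescence. At 27°C the two histograms will probably lie almost on top of each other, and students would conclude that probenecid does nothing.

Divide the tubes. Epimastigotes display this inhibition far better at 37°C than at their growth temperature, probably because export speeds up, though dye loading could matter too. Put a complete drug and vehicle set at each temperature, load with 5 µM carboxyfluorescein diacetate for 30 minutes, and allow 30 more in dye-free medium with the same treatment. After checking viability, use the 37°C files to demonstrate transport and the 27°C files to show it at insect temperature.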